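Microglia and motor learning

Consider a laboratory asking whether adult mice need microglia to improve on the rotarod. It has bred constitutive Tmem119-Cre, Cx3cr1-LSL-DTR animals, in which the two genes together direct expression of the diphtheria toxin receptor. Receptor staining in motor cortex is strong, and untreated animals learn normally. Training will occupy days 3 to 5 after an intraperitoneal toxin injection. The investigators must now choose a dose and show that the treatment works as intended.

Raising the dose until microglia disappear, then examining blood, spleen and gut, can give false reassurance. Adult lung interstitial macrophages actively express both driver genes and are removed at roughly a tenth of the dose that reduces microglia. The pilot must therefore look in the right organs, at low doses and early times.

1. Screen both genes across organs by staining or with expression data, and always collect lung.

2. Favor populations with current Cre protein and high Cx3cr1 activity. A lineage reporter also records past expression, so it overpredicts killing.

3. Give single doses of 0, 50, about 150 and 500 ng per mouse, and include toxin-treated littermates lacking the receptor. Escalate or repeat only if too many microglia remain.

4. Harvest brain and peripheral organs together on days 1, 3 and 7, adding day 5 to cover training. After a low dose, expect lung numbers to fall within a day and recover in about a week.

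5. Count lung populations separately, since plentiful alveolar macrophages can conceal the loss. From live CD45-positive cells, set aside F4/80-positive, CD11c-high alveolar macrophages. Then gate low-side-scatter cells positive for CD11b and F4/80. Divide CD64-positive interstitial macrophages by CD206, and CD64-negative monocytes by Ly6C. Count neutrophils and eosinophils to assess inflammation.

6. Compare absolute counts across doses. If none affects microglia alone, train an additional low-dose group, having confirmed lung depletion with intact microglia throughout the window. Lung recovery begins around day 3, so the schedule may need adjusting. Poor learning in this group argues against microglial loss as the sole cause, although other high-dose effects remain uncontrolled.

The tenfold gap is approximate and rests on one cross. It establishes neither that 500 ng removes most microglia nor that lung macrophages affect learning. Retitrate whenever the driver, route or toxin lot changes.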